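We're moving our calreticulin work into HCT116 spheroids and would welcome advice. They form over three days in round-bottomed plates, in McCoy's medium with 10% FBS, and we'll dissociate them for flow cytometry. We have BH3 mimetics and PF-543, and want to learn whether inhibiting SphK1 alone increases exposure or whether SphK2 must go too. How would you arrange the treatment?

Start with whether the medium offers the substance whose production you want to stop. If it does, cells experience much the same input whatever you do, and you'll undervalue that input. Interferon assays have this trouble with platelet lysate, which activates glioblastoma cells before any test compound arrives.

Your FBS offers sphingosine-1-phosphate, the product of both kinases. I suspect that it could keep spheroids supplied despite complete SphK1 inhibition, making SphK2 appear essential. The evidence is thin, though, and comes from another line.

A response confined to micromolar PF-543 in ordinary FBS won't answer your question, so build lipid removal in from the start. Form the spheroids normally, wash them well, and treat for 20–24 hours in 5% delipidated FBS, with a matching set in 5% ordinary FBS. Titrate PF-543 with and without a submaximal stimulus, concentrating on 100 nM. If that works after delipidation, it supports SphK1 inhibition being enough. If it fails, confirm that SphK1 is inhibited inside the spheroids before turning to SphK2.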